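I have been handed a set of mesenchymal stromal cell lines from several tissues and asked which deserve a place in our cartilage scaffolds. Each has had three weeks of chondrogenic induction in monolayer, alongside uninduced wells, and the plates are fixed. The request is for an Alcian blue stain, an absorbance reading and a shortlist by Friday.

What I need to know is which lines deposit matrix. Absorbance won't tell me, because a poor line can hold as much blue inside its cells as a good one lays down around them. Dividing by cell number won't separate the two, and subtracting controls leaves in any cellular stain that came with induction.

So I must look before extracting anything. I'll stain at pH 1, code the wells, and pair brightfield with phase contrast at 10× and 20×. I'll call each field unstained, intracellular, extracellular or mixed. Blue cell bodies with clear gaps earn nothing, however dark. Clumps stay unresolved unless their edges show matrix.

A line passes if blue between and beyond its cells reproducibly exceeds its controls. I'll rank by the fraction of fields with matrix, induced minus control, calling differences within replicate scatter ties.

That score is unvalidated, so Friday's list is provisional. I'll check it after 28 days in scaffolds with safranin O, collagens II and I, and a mineral stain, including one rejected line if there's room.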